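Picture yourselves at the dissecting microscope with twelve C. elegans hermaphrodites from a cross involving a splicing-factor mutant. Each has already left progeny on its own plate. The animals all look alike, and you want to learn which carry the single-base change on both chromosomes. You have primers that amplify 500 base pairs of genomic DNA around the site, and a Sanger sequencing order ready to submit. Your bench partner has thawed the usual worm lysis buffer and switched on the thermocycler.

Should you stop your partner? Recall when that buffer causes trouble. If you need intact RNA, a warm soak in detergent and proteinase K can leave you with a normal amount of badly broken material, and cleaning it up afterwards won't help. For that job, you would put undigested worms straight into a bead mill.

Now ask what these primers amplify. The gene happens to encode a splicing factor, but you are reading chromosomal DNA, which comes through the digestion perfectly well. So you go ahead in the ordinary way.

First, add fresh proteinase K to the buffer at about 0.1 mg/mL and dispense 5 µL into each PCR tube. Pick one worm into each, look under the microscope to see that it arrived, and label the tube to match its plate. Include a known wild-type animal and a tube with no worm.

Next, freeze the tubes at −80°C for about ten minutes to help crack the cuticle. Give them an hour at 60°C to digest, then fifteen minutes at 95°C. Don't skip that last part, because surviving protease would chew up your polymerase.

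Then use 1 µL of lysate in a 25 µL PCR. Run a little on a gel, looking for one band of the expected size and nothing in the no-worm lane. Clean up the remainder and send it off with one of the primers.

Finally, open the traces and find your base. A single peak matching the control means wild type. Two overlapping peaks mean a heterozygote. A single mutant peak identifies the homozygote you wanted, so keep her plate. If a trace is ambiguous, sequence from the other side. None of these calls depends on the condition of the RNA.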